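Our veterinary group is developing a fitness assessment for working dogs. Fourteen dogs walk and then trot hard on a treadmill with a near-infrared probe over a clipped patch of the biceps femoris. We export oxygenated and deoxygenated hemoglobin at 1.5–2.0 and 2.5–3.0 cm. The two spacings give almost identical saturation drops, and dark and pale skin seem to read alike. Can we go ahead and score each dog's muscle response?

The usual approach treats matching spacings as proof of a muscle signal, but fat can reduce both drops together. Your skin observation is expected, because slopes across distance cancel thin absorbers. Millimeters of fat remain in both sampled volumes and respond less to exercise.

Before scoring, measure fat depth at each dog's patch, for example by ultrasound, even in lean animals. At each spacing, sum the two hemoglobin forms as HbT and calculate saturation as 100 × oxygenated/HbT. Take the drop from walking to the hardest stage.

Your main test is to plot and fit drop = a + b × depth for each spacing, reporting b's confidence interval. A negative b supports dilution, subject to checking sex and conditioning. With fourteen dogs, a flat line is inconclusive. Also calculate 100 × (HbT_long − HbT_short)/HbT_short, since a positive value suggests blood-rich muscle beneath fat.

If depth predicts the drops, treat them as probably attenuated and compare dogs at similar depths. The limited evidence comes from human thighs, so rely on your own checks.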